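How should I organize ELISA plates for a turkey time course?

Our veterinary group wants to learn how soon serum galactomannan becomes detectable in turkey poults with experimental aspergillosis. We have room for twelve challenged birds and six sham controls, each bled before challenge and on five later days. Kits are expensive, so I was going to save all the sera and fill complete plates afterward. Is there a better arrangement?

Galactomannan can be persistently high without infection, and a bird that starts positive cannot show you when detection begins. That warning rests on limited rabbit evidence, so check your own flock before buying many extra poults.

Spend some wells up front. Choose an entry threshold, provisionally 0.5, and check it against unchallenged birds while they settle in. Redraw any above it, replacing those still elevated. Measure again within a day before challenge, and have the numbers in hand before assigning groups. Fill your complete plates with the remaining samples. Finding unusable birds afterward wastes far more than kit.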